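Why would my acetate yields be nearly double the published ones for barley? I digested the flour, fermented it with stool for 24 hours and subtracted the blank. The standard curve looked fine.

My first suspect is starch reaching the fermentation. Barley flour is roughly 60% starch, and unless digestion is thorough and the released sugars are removed, the bacteria get far more carbohydrate than in studies using washed residue. Measure starch and free sugars in your digest. If they are high, cook the flour before digestion, check amylase activity, and dialyze at about 1 kDa or precipitate with four volumes of ethanol.

Next is acetate carried in from a digestion buffer or possibly the flour itself. Some can survive dialysis, and subtracting a water blank counts it as production. Measure a time-zero sample, or estimate it from stored digest, allowing for dilution, medium and inoculum. If it is high, change buffer or dialyze longer, and take your blank through the whole digestion. Calculate yield from each bottle's change since time zero, minus the blank's change.

The third possibility is the calculation. Yields per gram of flour, residue or fiber can differ severalfold, so match the paper's basis. Also check dilution factors, since treating standards and samples differently at a 1:1 acidification step can give a twofold error with a perfect curve. A known acetate spike in culture supernatant will test this.

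Your other acids are the quickest clue. If propionate, butyrate and gas are all high, suspect extra carbohydrate. High acids with ordinary gas suggest the calculation, while acetate alone suggests carryover or a wrong acetate stock.

If everything checks out, run inulin alongside barley with three donors, because inoculum and medium can produce real differences between laboratories.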